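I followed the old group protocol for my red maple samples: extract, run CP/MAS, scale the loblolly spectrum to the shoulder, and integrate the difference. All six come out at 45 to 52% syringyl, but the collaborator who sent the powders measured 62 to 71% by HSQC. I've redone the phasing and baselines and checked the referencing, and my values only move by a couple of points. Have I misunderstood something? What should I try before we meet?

Your processing is probably fine, but subtraction can roughly halve S/G and compress its range, probably because pine's own 153 ppm shoulder removes real syringyl signal. The 148 ppm shoulder also contains free phenolic syringyl, which gets counted as guaiacyl. HSQC often errs the other way, because it undercounts condensed guaiacyl units.

Before you meet:

1. Fit your existing spectra instead, with peaks at 153 (S), 148.5 and 146.5 ppm (G). Lock positions, widths and shapes from one representative spectrum, then vary only amplitudes. Divide the 153 area by all three combined. This may not help every wood, so check all six against HSQC.
2. Check that you both report S/(S+G), and whether the HSQC used whole cell walls or isolated lignin.
3. If a gap remains, try interrupted decoupling (about 40 microseconds) on one maple to reduce protonated carbon overlap, though the shoulder will remain ambiguous.

For an independent comparison, send two powders for thioacidolysis, remembering that it also favours syringyl.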